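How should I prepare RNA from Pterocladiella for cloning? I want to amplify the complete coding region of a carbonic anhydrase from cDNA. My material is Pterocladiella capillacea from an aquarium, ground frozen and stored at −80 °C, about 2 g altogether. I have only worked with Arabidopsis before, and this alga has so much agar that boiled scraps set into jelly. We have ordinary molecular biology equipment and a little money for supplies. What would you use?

Most people would reach for CTAB with lithium chloride precipitation, or buy a kit for polysaccharide-rich plants, fearing that the agar will clog a normal column. Agar alone is no reason to do either. Your alga is a red relative of Gelidium, so start with quick guanidine lysis and a silica column. In agar producers, expect roughly four or more times the RNA that CTAB gives, generally with better integrity, which matters for a complete coding region.

CTAB's advantage lies mainly in brown seaweeds, which are rich in phenolics and viscous alginate. Reds have fewer interfering compounds, so the likely priorities are stopping RNases quickly and avoiding losses during long handling and precipitation.

Your standard Arabidopsis column kit should be suitable. Otherwise, do this:

1. Add 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA to 150–200 mg of still-frozen powder, and vortex for one minute.
2. Centrifuge for five minutes at 15,000 g at room temperature.
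3. Combine the clear supernatant with an equal volume of absolute ethanol.
4. Load a silica RNA column and spin for one minute at 8,000 g.
5. Wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol, using the same spin each time.
6. Dry the column for five minutes at 13,000 g.
7. Elute in 20 µL of water, and treat with DNase before making cDNA.

This advice rests on very few agar-producing species, so check yours with three extractions from the same powder. Look for a 28S/18S ratio of at least 1.0, because a large yield can still be degraded. Absorbance ratios should be near 2, but they can mislead below about 80 ng/µL. If you later move to a carrageenan producer such as Chondrus, try both chemistries, as CTAB can do better there.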